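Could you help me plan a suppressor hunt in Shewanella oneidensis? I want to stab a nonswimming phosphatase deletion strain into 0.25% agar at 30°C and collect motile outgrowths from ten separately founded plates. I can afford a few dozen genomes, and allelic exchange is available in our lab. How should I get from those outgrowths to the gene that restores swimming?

Start several independent wild-type colonies on identical plates, and pick their edges just as you pick the outgrowths. Soft agar selects on normal cells too, so your most frequently mutated gene could reflect the assay. In Listeria monocytogenes EGD-e, both wild-type edges and rsbX-deletion escapers acquire fliM mutations, whereas the probable suppressors occupy assorted SigB pathway genes. Your controls will check for anything similar in Shewanella.

Sequence the edge isolates, your ten escapers and both starting strains. Match hits by gene, since exact substitutions may differ. A gene newly mutated in wild type doesn't need your deletion to recur. Move it down the list but keep it, because suppressors can help normal cells too.

Next, arrange the escapers' changes by pathway, counting large deletions, and look for a group that would offset losing the phosphatase.

Use allelic exchange to put that candidate, any shared mutation, and both into the unselected mutant. Put the shared one into wild type too. Read the plates before spontaneous outgrowths begin, and pursue whichever genotype already swims.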